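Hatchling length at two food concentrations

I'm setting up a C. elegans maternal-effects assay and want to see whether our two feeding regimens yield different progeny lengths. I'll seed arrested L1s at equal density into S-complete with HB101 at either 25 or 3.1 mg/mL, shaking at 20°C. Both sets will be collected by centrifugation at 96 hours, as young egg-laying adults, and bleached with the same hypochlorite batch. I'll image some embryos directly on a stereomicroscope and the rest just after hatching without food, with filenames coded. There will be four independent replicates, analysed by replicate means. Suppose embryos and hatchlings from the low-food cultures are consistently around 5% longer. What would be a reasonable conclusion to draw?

You could reasonably conclude that the low-food regimen has a maternal effect, producing progeny about 5% longer. The difference is already present in embryos and persists in unfed hatchlings, so their own feeding cannot explain it. Shared bleaching, coded images and consistent means across four independent replicates make the comparison sound.

Restricted mothers might be developmentally a little younger at 96 hours, and maternal age affects egg size. However, younger mothers tend to make smaller eggs, so a delay would shrink your difference. To create it, the low-food mothers would need to be the more advanced group, which is implausible, and both sets are collected as young egg-laying adults.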